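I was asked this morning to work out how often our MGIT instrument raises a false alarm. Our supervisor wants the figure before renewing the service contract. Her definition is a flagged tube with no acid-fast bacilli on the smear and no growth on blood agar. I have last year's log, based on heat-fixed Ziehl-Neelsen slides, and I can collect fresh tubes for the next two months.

My estimate depends on an empty slide meaning an empty tube. Yet heat leaves broth smears so loosely attached that much of the material comes off during staining. Using the log, I could blame the instrument for bacilli that we rinsed away.

I will therefore use fresh tubes and follow the heat with UV-C, which makes the albumin in their OADC hold the cells down. I will spread 30–50 µL across a 1 cm circle, let it dry, and heat it at 65°C for 2 hours. Each slide will then lie exposed, smear upward, under the germicidal lamp in our closed cabinet for at least 4 hours before staining. Borrowing a 3.5 mW/cm² crosslinker would cut that to 10 minutes. Either way, I must handle the slides as viable.

I don't know our lamp's strength, so I will first try several exposures in triplicate on one known positive, with shielded partners, and count coded slides. I also need medium blanks and a separate check on sparse cultures, where UV-weakened staining could pass for another false alarm.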